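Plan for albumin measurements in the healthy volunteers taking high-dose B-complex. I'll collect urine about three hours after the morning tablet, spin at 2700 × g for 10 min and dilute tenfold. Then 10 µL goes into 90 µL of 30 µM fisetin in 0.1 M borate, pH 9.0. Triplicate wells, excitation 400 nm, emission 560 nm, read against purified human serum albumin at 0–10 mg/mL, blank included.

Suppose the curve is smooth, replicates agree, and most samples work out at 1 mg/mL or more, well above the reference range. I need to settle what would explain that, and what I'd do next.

My reader will count anything that absorbs at 400 nm and emits at 560 nm, whether or not it is albumin-bound fisetin. Healthy urine usually holds less than about 0.03 mg/mL albumin, so I would need an excess of thirtyfold or more in most volunteers. What else is in this urine? B-complex contains riboflavin, whose excretion is high around three hours after a dose. It absorbs well at 400 nm, and its broad emission, peaking near 525 nm, remains strong at 560 nm. Spinning won't remove it, and it still fluoresces at pH 9.

Is there enough after dilution? I roughly estimate tens to a few hundred micromolar in the urine, leaving about 0.3–3 µM in the well after the overall hundredfold dilution. Urinary albumin at 1 mg/mL would give only 0.15 µM in the well. Riboflavin is a bright fluorophore, so it could readily supply the whole signal. Salts and other metabolites might quench fisetin or shift its binding, but at 1% urine in 0.1 M borate, I can't see that producing a thirtyfold rise.

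If these samples contained no albumin at all, I would still get bright wells, agreeing replicates and a smooth curve, because neither the standards nor the blank contain urine.

I would therefore read these values as probable riboflavin interference and would not report albuminuria. First I'd read each diluted urine in borate without fisetin, expecting most of the signal to remain, with a peak near 525 nm. Then I'd measure albumin in the same samples by immunoturbidimetry, with creatinine, expecting normal ratios. For future collections I'd sample before the tablet, ideally after a few days off it. I'd trust fisetin with individual urine blanks only if low-level spike recovery and the immunoassay supported it, since normal albumin would be a tiny difference between two large signals.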